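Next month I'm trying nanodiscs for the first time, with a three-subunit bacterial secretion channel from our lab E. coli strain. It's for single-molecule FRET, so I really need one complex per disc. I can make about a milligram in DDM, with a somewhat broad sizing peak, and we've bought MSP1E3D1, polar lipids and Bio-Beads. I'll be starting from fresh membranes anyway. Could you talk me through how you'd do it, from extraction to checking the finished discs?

The way to get single occupancy is to assemble with a large excess of discs, then remove the empties using a tag on the channel. At ten discs per complex, about 5% of occupied discs should hold two, provided the channel goes in as a monomer. That makes your broad peak the first thing to tackle, so check it for dimers by blue native PAGE.

- Extract membranes at 5 to 10 mg/mL protein in 1% DDM for an hour at 4 °C, in 20 mM HEPES pH 7.5, 150 mM NaCl and 10% glycerol. Spin at 100,000 g and affinity purify in 0.03% DDM.
- If you have dimers, try a small parallel prep with 200 mM arginine (recheck the pH) from extraction through elution, omitting it for sizing. It can limit artificial pairing in detergent but may not suit your channel, so keep it only if the native gel shows more intact monomer. It can also weaken nickel binding, so check the flow-through, and remove it before any amine labelling.
- Label, then run size exclusion. Keep a narrow cut containing all three subunits and reconstitute that day.
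- Dry the lipids thoroughly and dissolve at 25 mM in 50 to 100 mM cholate. If the channel is His-tagged, remove the MSP's tag with TEV beforehand.
- Mix complex, MSP and lipid at about 1:20:1,600 by moles, with roughly 100 µM MSP, 20 to 25 mM cholate and under 3% glycerol. Incubate for an hour on ice.
- Add washed Bio-Beads at 0.5 to 0.8 g/mL in two portions and rotate overnight at 4 °C.
- Capture the channel's tag and run a Superdex 200, both without detergent.

Practise with empty discs at 60, 80 and 100 lipids per MSP, and use whichever gives the sharpest peak. Then 100 µg of channel per trial is plenty.

Check the finished discs for all three subunits plus MSP on a gel, and for uniform particles of about 12 to 13 nm by negative stain. For occupancy, reconstitute a mixture of donor-only and acceptor-only complexes, which should rarely appear together. Single-step bleaching supports this, once you allow for labelling efficiency. Confirm function with a partner-binding or substrate-binding assay.

If doubles persist, increase the disc excess. If the complex falls apart in DDM, reconstitute straight from the affinity eluate, or extract the membranes directly with 2.5% SMA. That avoids detergent, though it gives less control over occupancy and tolerates magnesium poorly.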